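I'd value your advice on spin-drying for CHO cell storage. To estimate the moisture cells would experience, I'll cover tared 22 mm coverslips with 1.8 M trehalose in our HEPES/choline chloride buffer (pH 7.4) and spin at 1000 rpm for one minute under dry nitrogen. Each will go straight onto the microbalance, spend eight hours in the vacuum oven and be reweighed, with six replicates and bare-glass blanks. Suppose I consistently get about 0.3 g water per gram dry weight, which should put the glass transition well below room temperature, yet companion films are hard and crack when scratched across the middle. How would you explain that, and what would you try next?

I notice that the balance averages over the whole coverslip, while the scratch tests only the middle. Surface tension holds a bead of solution at the edge during spinning, so I wonder whether that bead could weigh enough to matter. A central film roughly 3–5 µm thick would contain about 2–3 mg of solids. A rim 70 mm long, 0.7 mm wide and averaging 50–100 µm deep would hold roughly 2.5–5 µL, or 1.5–3 mg of solids. Those are comparable, and the much thicker rim would dry far less in a minute. The solution starts near 1 g water per gram of solids, so a rim still at 0.6 g/g holding 40% of the solids, with a centre at 0.1 g/g, would give your 0.3 overall.

Could the film instead gain water on the way to the balance? Amorphous trehalose is hygroscopic, and bare glass wouldn't correct for that. But reaching 0.3 g/g would take quite humid air, and I'd expect visible upward drift, so with prompt weighing I rank it lower.

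I also consider a hard skin or crystals hiding wetter material. A skin over syrup should wrinkle or smear when scratched through, and extensive crystallization within a minute is unlikely. Crossed polarizers would readily reveal it.

My likeliest explanation is therefore a dry, glassy centre, around 0.1 g/g or less, surrounded by a wet rim that inflates the average. I would inspect and probe the edge, then wick or wipe away the outer 2 mm under dry nitrogen and repeat the weighing in a closed container. I expect the ratio to fall substantially. I'd confirm it with a calibrated Raman or infrared water profile from centre to edge, eventually with cells present, since they may retain more water locally. Meanwhile, I wouldn't use 0.3 g/g as the moisture most cells experience, and I'd keep cells away from the rim.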